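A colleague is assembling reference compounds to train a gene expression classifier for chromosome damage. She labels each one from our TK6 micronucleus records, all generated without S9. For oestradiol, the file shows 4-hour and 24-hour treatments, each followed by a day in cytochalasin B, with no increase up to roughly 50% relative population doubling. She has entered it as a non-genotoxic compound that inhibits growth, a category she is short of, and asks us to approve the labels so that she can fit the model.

The oestradiol label should be changed to "unresolved" until we have treated cells for 48 hours. This compound can look inactive after one day's exposure and produce micronuclei after two, with the same recovery. A wrong label would teach the classifier to dismiss the very kind of weak genotoxicant it ought to catch.

Neither the toxicity nor the recovery day secures her negative. Oestradiol holds cells in G1, which lowers doublings, and cells that resume cycling after washout divide in its absence. That may explain the missed response, although the mechanism is unproven.

To settle the label, she should seed 100,000 cells/mL a day ahead and start three treatments together, with matched controls for each. Washouts come at 4, 23 and 48 hours. Only then does each culture receive cytochalasin B at 4.5 µg/mL, for harvest at 27, 46 and 71 hours respectively. Cultures must stay below a million cells/mL, with dilutions written down.

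For both longer treatments, she can begin with narrow concentration steps up to about 75 µM. Sister cultures without cytochalasin B give dilution-corrected doublings as log2(final count/initial count). Each top concentration should bring 100 × treated doublings/control doublings close to 50.

The label becomes positive if any treatment gives a significant, concentration-dependent increase outside historical control limits at acceptable toxicity, ideally over three independent experiments. A negative label requires three valid, negative schedules and applies only without metabolic activation. She should also measure p21 or cell cycle profiles at washout, since pronounced arrest would leave a negative questionable, though it cannot justify a positive.

Exposure time belongs beside every label. Her methods should explain the departure from the standard 1.5–2 cell cycles and acknowledge that 48 hours has thin support as an optimum. Compounds already clearly positive need no repeat.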